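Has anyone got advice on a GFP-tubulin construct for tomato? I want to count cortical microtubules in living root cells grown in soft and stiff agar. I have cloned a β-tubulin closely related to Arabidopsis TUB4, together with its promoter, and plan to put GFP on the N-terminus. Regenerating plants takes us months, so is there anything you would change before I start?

Build a second version with alanine replacing the threonine that aligns with Arabidopsis TUB4 Thr166. In Arabidopsis, the native-promoter wild-type fusion marks shoot microtubules yet stays cytosolic in roots, while T166A gives strong root filaments with no reported growth defects. Keep your promoter, since 35S-driven GFP-TUB4 harms seedlings.

The benefit needs testing in tomato, so transform both versions together. Judge about ten lines of each by their roots, because leaves can mislead you. Confirm the filaments with a tubulin antibody, and compare root growth and twisting with untransformed plants.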